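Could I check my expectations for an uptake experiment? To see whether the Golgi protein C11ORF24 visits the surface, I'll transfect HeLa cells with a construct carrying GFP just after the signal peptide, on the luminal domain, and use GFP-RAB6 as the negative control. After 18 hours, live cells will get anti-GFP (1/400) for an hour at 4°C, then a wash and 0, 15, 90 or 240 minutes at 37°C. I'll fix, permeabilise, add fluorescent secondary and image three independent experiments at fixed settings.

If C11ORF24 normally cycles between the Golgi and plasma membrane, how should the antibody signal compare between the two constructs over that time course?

I'll start with where the GFP faces. Placed after the signal peptide, it sits in the Golgi lumen and becomes extracellular whenever the protein reaches the surface. GFP-RAB6 stays on the cytosolic face of membranes, so antibody outside an intact cell cannot reach it. Permeabilising later admits only the secondary, which reports the primary captured while the cells were alive.

My first concern is that trafficking stops at 4°C, so I label only the molecules already at the surface. For a Golgi protein that may be a small pool. It would have to fall below detection to defeat the experiment, however, and a cycling protein expressed for 18 hours, with an hour of binding and amplification by the secondary, will probably give enough. I would expect a modest signal compared with total GFP.

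I also wonder whether overexpression could force protein to the surface. That is plausible in the brightest cells, so I would check that uptake holds in dim cells with normal Golgi localisation. Nonspecific fluid uptake worries me less, since free antibody is washed away before warming and RAB6 controls for what remains.

I therefore expect clear antibody signal with C11ORF24 and only background with RAB6 at every time point, despite Golgi GFP fluorescence in both. At 0 minutes, C11ORF24 labelling should outline the surface. By 15 minutes it should appear in peripheral endosomal puncta, and by roughly 90 minutes it should be accumulating around the Golgi, remaining there at 240 minutes, perhaps more faintly as some antibody dissociates or is degraded. Because this is a single labelled cohort, the signal should redistribute without increasing in total. Overlap with a Golgi marker would confirm that the perinuclear signal represents return to the Golgi.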